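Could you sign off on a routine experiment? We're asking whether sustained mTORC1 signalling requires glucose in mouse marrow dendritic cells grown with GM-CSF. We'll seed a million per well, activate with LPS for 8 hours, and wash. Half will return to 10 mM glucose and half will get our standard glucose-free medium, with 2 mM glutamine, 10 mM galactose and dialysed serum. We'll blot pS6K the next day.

Look at what your deprived cells can still do. You take away one means of meeting a need, under conditions that permit another, and then score only the end result. Such tests tend to come out normal even when the missing part matters. Worm geneticists meet this when a knockdown seems to pass embryos normally in crawling animals but often fails in immobilized ones, possibly because movement assists a weak reproductive tract.

For your cells, the assistance comes from mitochondria. In galactose they cease making nitric oxide, which had been blocking respiration. Energy supply holds up, the sensor AMPK remains quiet, and mTORC1 carries on. You would see matching pS6K bands and dismiss a real requirement.

Galactose medium is therefore a different treatment from low glucose, and you need one change before starting. At the wash, set up 10, 5, 2, 1 and 0 mM glucose without any replacement sugar, all with dialysed serum. Keep galactose only as a comparison, and add a 20 nM rapamycin well. Harvest after about 20 hours, confirm that the cells are alive, and look for the concentration at which pS6K drops and pACC, AMPK's mark, climbs.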